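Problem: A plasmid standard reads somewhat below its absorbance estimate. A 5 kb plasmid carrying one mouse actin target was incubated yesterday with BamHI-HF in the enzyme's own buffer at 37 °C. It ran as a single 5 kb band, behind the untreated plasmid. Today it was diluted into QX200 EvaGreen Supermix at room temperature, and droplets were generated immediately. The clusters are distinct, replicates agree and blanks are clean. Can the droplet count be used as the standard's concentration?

Yes. Poor cutting can lower counts when supercoiled plasmid goes straight into the reaction, because BamHI-HF may barely work in this supermix at room temperature. That workflow needs a gel check of the exact enzyme, mix and temperature. Here, the plasmid was cut beforehand, and the gel already shows linear DNA, so no further incubation is needed.

Calculate as usual. Take the negative natural logarithm of the fraction of negative droplets, divide by droplet volume, and multiply by the total dilution factor. Report that value as amplifiable copies per microliter.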